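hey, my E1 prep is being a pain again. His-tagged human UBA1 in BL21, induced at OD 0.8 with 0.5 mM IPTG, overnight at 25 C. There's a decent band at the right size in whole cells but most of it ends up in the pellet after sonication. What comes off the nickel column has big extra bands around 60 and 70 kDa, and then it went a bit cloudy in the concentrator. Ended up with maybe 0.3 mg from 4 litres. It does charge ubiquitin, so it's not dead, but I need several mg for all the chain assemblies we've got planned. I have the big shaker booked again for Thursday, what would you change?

I'd induce colder and more gently on Thursday. You're making plenty of UBA1, but probably faster than it can fold. Grow to OD 0.6, cool the flasks to 16 C before adding 0.1 to 0.2 mM IPTG, and leave them for 18 to 20 hours. TB will give you more cells for the same shaker space.

Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol, 1 mM TCEP and 10 to 20 mM imidazole, with EDTA-free protease inhibitors. Use 5 to 10 mL per gram and sonicate in short bursts on ice. If lots of host proteins also remain in the pellet, lysis is incomplete, so add lysozyme.

The extra bands are most likely GroEL and DnaK, which fits a folding problem. Wash the column with 10 to 20 volumes of buffer containing 5 mM ATP, 10 mM MgCl2 and 50 mM KCl. If they persist, run an anti-His blot. Positive bands suggest UBA1 fragments, for which Rosetta cells and a faster prep can help. Negative ones may be nickel-binding host proteins, so use less resin and a 30 mM imidazole wash.

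The cloudiness is probably aggregation. Remove the imidazole promptly, ideally by anion exchange followed by Superdex 200 in 20 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 1 mM DTT. Concentrate in short spins, mixing between them, and freeze aliquots at 1 to 2 mg/mL.

If it's still dirty, ubiquitin-agarose selects for active E1: load with ATP and magnesium without reductant, wash with high salt, and elute with 10 mM DTT at pH 8. If yield remains poor, switch to mouse Uba1, which expresses well in E. coli and works with human E2s.

You may also need less than you think. At 100 nM E1, your 0.3 mg covers about 25 mL of assembly reactions, so spin it clear, remeasure it and try a small overnight assembly now.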